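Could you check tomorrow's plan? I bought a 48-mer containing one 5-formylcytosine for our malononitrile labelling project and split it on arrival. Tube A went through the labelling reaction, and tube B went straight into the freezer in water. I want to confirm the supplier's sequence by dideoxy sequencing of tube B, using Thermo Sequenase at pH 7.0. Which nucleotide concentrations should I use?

Tube B never met malononitrile, so it contains plain 5-formylcytosine, which pairs with G much as C does. Use your standard dNTP and terminator mixes.

Lowering dATP and raising dGTP helps when this enzyme has to cross the malononitrile adduct at neutral pH, because it inserts either A or G there and pauses after A. Your template has no adduct to cause that. Run the usual four lanes and compare the read with your order, expecting the modified position to terminate in the ddGTP lane like any other template C.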